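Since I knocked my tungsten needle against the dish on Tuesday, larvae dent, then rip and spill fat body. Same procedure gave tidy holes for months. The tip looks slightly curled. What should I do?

Resharpen or replace the needle. The knock has hooked the tip, so it pushes the cuticle in and then tears it, and bending it back rarely works.

Wearing gloves and eye protection, connect the needle to the positive side of a 5 to 10 V supply, with a carbon rod as the other electrode in 1 M NaOH. Dip the tip repeatedly until the curl is gone and the taper is smooth, then rinse in water and ethanol. Without an etching setup, use a fresh 0.1 mm minutien pin.

Test it on a few spare larvae, which should puncture with light pressure, and work on an agar pad to protect the point. Repeat any experiments done since the knock, as those larger wounds won't be comparable.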